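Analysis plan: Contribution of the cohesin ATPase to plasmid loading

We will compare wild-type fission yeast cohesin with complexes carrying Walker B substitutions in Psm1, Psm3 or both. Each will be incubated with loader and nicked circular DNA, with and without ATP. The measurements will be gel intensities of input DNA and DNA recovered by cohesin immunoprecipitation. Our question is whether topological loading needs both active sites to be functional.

The primary endpoint will be DNA remaining after washed beads spend 60 minutes at 32°C in 750 mM NaCl without nucleotide. This treatment clears a DNA-encircling cohesin–loader intermediate that accumulates without hydrolysis, while completed loading largely persists. Cold washing and linearization alone would score that intermediate as loaded.

Half of each sample will be warmed and rewashed. Its recovery will be doubled, divided by input and compared with no-ATP background. The other half, kept on ice, will be reported as total entrapment. Because this timing may not suit every mutant, we will check that losses plateau while wild-type signal remains.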